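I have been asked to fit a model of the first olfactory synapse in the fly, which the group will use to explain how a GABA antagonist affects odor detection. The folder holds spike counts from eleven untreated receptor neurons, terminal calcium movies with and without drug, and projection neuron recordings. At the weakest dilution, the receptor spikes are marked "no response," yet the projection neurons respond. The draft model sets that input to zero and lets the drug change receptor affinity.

That zero worries me most, because it would force the fit to invent another source of excitation. Eleven noisy cells only put a ceiling on the input. A small increment shared by dozens of converging axons could drive projection neurons and show up in the movies.

I will extrapolate the spike curve to get a rate increase, Δr, keeping it within the confidence interval at that dilution. With the across-trial standard deviation σ and axon count N, I can calculate d′ = Δr√N/σ. Forty axons would give about six times one neuron's detectability, less whatever correlations and optics cost. There is no established threshold correction to borrow, so I will check untreated whole-glomerulus ΔF/F against solvent, averaging within flies, and look for growth with concentration. Then I will fit across the plausible range of inputs.

The affinity term also has to wait. Blocking GABA receptors can raise terminal calcium by relieving presynaptic inhibition. I need spike dose-response curves under the drug, and if those stay put, I will try modeling its effect at the terminal first.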